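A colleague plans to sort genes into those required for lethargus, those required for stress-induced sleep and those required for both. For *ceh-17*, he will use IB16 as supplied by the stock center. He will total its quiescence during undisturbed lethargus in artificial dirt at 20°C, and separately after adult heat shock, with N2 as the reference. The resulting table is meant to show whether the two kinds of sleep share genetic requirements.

Most people would enter "not required" wherever a total matches N2. That would misclassify *ceh-17*, because IB16's background covers up a lethargus deficit that shows after outcrossing. The error could make the two sleep states look more distinct than they are.

He should first type both strains for *fln-2(ot611)* by allele-specific PCR. IB16 has this allele, though its part in the masking remains unsettled.

From the lethargus movies, he should pair each sleep bout with the previous motion bout and compare the relationship between strains. Wild type sleeps longer after longer activity. The mutant shows no detectable increase in either background, so this flags a defect early.

He should then backcross to an *ot611*-free wild type, preserving *np1* and discarding *ot611*, and run wild type, stock and outcrossed animals together. Whether the background also affects stress-induced sleep is an open question, so all three belong in the heat-shock assay too.

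I recommend going ahead, with both *ceh-17* entries in the table taken from the outcrossed line.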